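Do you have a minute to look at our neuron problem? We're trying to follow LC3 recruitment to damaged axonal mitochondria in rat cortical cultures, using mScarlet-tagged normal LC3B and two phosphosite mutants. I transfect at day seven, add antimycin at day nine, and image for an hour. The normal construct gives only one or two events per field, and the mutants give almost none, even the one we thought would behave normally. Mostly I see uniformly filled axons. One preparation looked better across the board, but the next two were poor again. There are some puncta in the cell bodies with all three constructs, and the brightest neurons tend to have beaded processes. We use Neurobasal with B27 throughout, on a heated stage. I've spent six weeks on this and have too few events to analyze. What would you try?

My best bet is that too little mitophagy is being triggered within your imaging window. Axonal events are rare, and with wild type this low, you can't yet interpret the mutants. I'd optimize with wild type alone, in this order:

- B27 contains antioxidants that can blunt antimycin's effects. Compare your medium with antioxidant-free B27 during treatment, and check depolarization with about 20 nM TMRE in untransfected sister wells. If it is weak, titrate antimycin and add 1 µM oligomycin.
- One hour may be too short. Sample at one, three and six hours. Neurobasal turns alkaline without CO2, so use a gassed chamber or Hibernate E.
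- Excess diffuse LC3 can hide recruitment, and the beading suggests overexpression toxicity. Try a quarter of the DNA, add a green mitochondrial marker, and choose dim, smooth axons.
- Parkin may be limiting. Include modest Parkin coexpression as a positive control.

Run these comparisons within one preparation, with vehicle controls, and score the fraction of mitochondria recruiting LC3. Retained TMRE points to inadequate damage, while depolarization without recruitment points to timing, detection or Parkin.

If axonal events remain scarce, compare the mutants in fixed cultures, where you can survey many more axons and include somatic mitochondria. Parkin-expressing HeLa cells would quickly show whether the mutants can be recruited at all.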